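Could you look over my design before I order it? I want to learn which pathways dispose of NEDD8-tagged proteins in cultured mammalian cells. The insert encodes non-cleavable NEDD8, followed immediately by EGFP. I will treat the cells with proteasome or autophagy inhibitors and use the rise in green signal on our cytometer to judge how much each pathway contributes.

Add an eight-residue spacer between NEDD8 and EGFP before ordering. Joined directly, this fusion is nearly dark in mammalian cells, so cytometry misses most of its accumulation. A spacer can restore fluorescence while keeping degradation fast.

Evidence across spacers and hosts is thin, so test yours in your own cells. Give 10 µM MLN7243, a ubiquitin E1 inhibitor, for two to three hours. Divide the gain in mean fluorescence by the gain in fusion band intensity on an unsaturated GFP blot. If this falls severalfold below a fluorescent, destabilized GFP run alongside, redesign the spacer or measure by blot.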